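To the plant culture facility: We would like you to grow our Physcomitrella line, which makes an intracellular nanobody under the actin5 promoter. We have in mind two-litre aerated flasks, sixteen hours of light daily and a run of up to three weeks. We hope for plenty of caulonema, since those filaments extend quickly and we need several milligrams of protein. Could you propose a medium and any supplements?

Thank you for the details. Your request specifies a cell type as the route to a quantity of protein. That assumes the cell type is equally productive however it is obtained. A supplement can change many things besides development, so two ways of reaching a similar form need not give a similar yield.

We could give you caulonema with either sugar or auxin, and in illuminated actin5 cultures they move product in opposite directions. With 1% glucose or sucrose, most of it can disappear within your three weeks, and glucose brings no compensating growth. Nobody knows why. You would receive the filaments you asked for and might decide that your nanobody expresses badly.

We therefore propose leaving sugar out and testing auxin itself. We would inoculate about 100 mg dry weight per litre into Knop medium with microelements and 1 g/L MES, pH 5.5. Three flasks would stay untreated, and three would receive 10 µM 1-naphthaleneacetic acid, with day 3 as the first timing to try. We would follow biomass, nitrate and tissue nanobody throughout. Because auxin can reduce biomass while raising product per gram, we would rank the conditions by total nanobody per flask, and harvest your production batch at the better condition's measured peak.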